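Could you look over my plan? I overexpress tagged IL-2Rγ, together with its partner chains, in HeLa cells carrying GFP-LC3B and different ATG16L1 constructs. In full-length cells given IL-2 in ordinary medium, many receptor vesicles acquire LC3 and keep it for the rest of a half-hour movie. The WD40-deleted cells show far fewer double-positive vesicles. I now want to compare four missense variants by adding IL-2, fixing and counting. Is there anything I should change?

Go ahead with IL-2 alone. Ligand-only imaging misleads when a receptor passes through LC3-positive compartments so quickly that a snapshot seldom catches it. That is the likely trouble with IL-10RB, which needs bafilomycin A1 pretreatment to reveal its overlap and WD40 dependence. Your vesicles keep their LC3 throughout the movie, and your controls already differ, so you have no hidden signal to recover. The drug would only add disturbed trafficking and extra autophagosomes.

1. Plate the four variants alongside the full-length and WD40-deleted lines. Check that receptor, ATG16L1 and GFP-LC3B levels are comparable, since expression differences could resemble a variant effect.
2. If you label surface receptor, do it on ice so that internalisation begins at the same moment everywhere.
3. Add warm medium containing the IL-2 dose you used for filming. Leave one well of each line unstimulated as a baseline.
4. Use your movies to pick the earliest time at which the controls clearly differ, and fix every line then. If you stain with an LC3 antibody, use 100% methanol at −20°C for five minutes.
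5. Image with identical settings and score blind. For each cell, calculate the number of LC3-positive receptor vesicles divided by the total number of receptor vesicles. Give the total as well, so that a change in uptake is not confused with a change in delivery.
6. Shift one channel sideways within the cell and score again to estimate coincidental overlap.
7. Calculate (variant − deletion)/(full-length − deletion) within each independent repeat. A value near one resembles full-length, and a value near zero resembles the deletion. Withhold the ranking for any repeat in which the controls do not separate.

Describe the result as association with LC3-positive compartments, because these images cannot establish which membrane carries the lipidated LC3.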